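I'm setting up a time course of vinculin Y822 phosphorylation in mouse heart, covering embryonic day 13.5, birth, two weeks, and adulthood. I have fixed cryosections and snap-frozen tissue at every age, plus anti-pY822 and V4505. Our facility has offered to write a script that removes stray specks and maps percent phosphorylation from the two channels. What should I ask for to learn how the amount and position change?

Ask them to keep the specks and omit the percentage map. Cytoplasmic dots are the main form of pY822 staining in developing heart, and V4505 misses them, possibly because the phosphorylated protein adopts another shape. Filtering them out could flatten your time course, while dividing the channels would compare different populations of vinculin.

Have the script build its regions from alpha-actinin and N-cadherin co-stains, imaged in thin, high-magnification confocal planes. It should take thresholds from negative controls and return two background-corrected values. For amount, use mean pY822 across the complete cardiomyocyte area. For position, use the junctional mean divided by the cytoplasmic mean. Neither should depend on V4505.

Verify the dots by their absence from non-phosphorylatable Y822F newborn tissue. Failing that, use phosphatase-treated slides and an independent pY822 antibody, accepting that these prove less.

Signal should be plentiful through birth and low at two weeks and in uninjured adults. Check that decline by blotting your frozen tissue under denaturing conditions and dividing each phospho-band by its total band.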